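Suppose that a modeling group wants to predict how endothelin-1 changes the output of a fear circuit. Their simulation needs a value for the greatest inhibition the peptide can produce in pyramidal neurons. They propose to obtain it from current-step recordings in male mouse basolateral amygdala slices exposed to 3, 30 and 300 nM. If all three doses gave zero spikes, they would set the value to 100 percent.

**1. Would those zeros justify the model's value?**

They would not do so alone. These neurons lose evoked spikes at only 1 nM, and all three doses lie in a range that, on less solid evidence, also constricts vessels and compromises recording stability. The zeros might mark a real ceiling of inhibition, or they might reflect injury or vascular disturbance. Every circuit prediction would inherit that unresolved choice.

**2. Would rescue by a receptor antagonist validate the value?**

Rescue would remain ambiguous if the antagonist also prevented constriction, because either explanation could then predict restored firing. The group needs to show silence in a sound recording. That means applying 200 pM and then 1 nM to fresh slices while measuring spikes, vessel caliber, resting voltage, and input and series resistance. The tissue should stay put, the cell should stay healthy, and stronger stimulation or washout should recover spikes.

**3. What should go into the simulation first?**

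The group should measure firing against current at 200 pM, where threshold current increases and spiking persists at a lower rate. They should fit that condition without extrapolating toward 1 nM, and leave maximal inhibition out until higher doses pass those checks.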